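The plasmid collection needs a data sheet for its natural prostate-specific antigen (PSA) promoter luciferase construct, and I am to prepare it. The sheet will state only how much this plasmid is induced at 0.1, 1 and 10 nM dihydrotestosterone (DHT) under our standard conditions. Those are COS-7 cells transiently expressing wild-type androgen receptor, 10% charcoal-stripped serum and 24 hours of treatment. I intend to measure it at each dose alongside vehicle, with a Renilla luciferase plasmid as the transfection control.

I should think about what a small response would mean. In COS-7 cells under these conditions, the PSA reporter is close to silent at 1 nM DHT and strongly induced at 10 nM. That causes trouble when someone infers the lower response from the higher one, or takes a quiet reporter to mean an inactive receptor. The picture differs among laboratories, so anyone asking about low-dose receptor activity should compare reporters locally.

My sheet concerns this construct alone, and every dose on it will be measured directly. If the plasmid barely responds at 1 nM, that is exactly what its users need to read. Another reporter's behaviour could not change any entry, so one is enough.

1. I will seed the cells evenly and transfect them from a single mixture of receptor, PSA reporter and Renilla plasmids.
2. I will prepare DHT dilutions so that every well receives the same amount of ethanol.
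3. I will treat triplicate wells with vehicle or 0.1, 1 or 10 nM DHT in the standard medium.
4. After 24 hours, I will lyse the cells, read both luciferases and subtract the readings from untransfected wells.
5. I will divide firefly by Renilla for each well. Fold induction will be the mean ratio at a dose divided by the mean ratio for vehicle.
6. I will perform three independent transfections, as usual, and report the mean and spread across them.

The sheet will name the cell line, receptor, serum and treatment time beside the numbers, and will describe the values as induction of this plasmid. I will list the three doses in a table, which is all the collection needs. The design answers the question as it stands, so I will seed the cells tomorrow and run the PSA construct as planned.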